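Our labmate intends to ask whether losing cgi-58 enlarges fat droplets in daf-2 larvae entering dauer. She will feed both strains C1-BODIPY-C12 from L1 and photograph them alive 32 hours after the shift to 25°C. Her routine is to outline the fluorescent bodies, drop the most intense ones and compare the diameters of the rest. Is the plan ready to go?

One step needs changing, because dropping the most intense bodies would remove real droplets and could hide the enlargement. They are easily mistaken for gut granules, but in daf-2 larvae at this time point they are predominantly lipid droplets. Fixed Oil Red O staining matches the live pattern, including the large droplets of cgi-58 mutants. For any doubtful class of object, she can see whether it persists in an identically staged, labelled and imaged glo-4 version, which lacks granules. She should keep the intense bodies and measure them as droplets.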